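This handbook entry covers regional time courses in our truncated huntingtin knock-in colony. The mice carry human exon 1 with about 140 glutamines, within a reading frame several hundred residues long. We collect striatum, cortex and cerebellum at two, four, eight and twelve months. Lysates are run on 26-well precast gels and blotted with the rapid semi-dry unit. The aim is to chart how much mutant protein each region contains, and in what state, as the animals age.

1. Sonicate tissue in RIPA with protease inhibitors and load it uncleared, so that aggregates are not discarded.
2. Choose Tris-glycine gradients throughout. Expect an exon 1-sized product near 50 kDa despite the longer reading frame. Tris-acetate cassettes can move it to about 100 kDa.
3. Reserve two control wells per gel. Exon 1 transgenic lysate with a matching repeat locates the fragment, while wild type reveals IgG heavy chain that could be mistaken for it.
4. Select nitrocellulose transfer packs, because this fragment can go missing on PVDF. Leave the top of the gel attached, as aggregates lodge there.
5. Probe with mEM48, trying 1:50 first. This choice matters most, since it shows both forms of the protein. The obvious polyglutamine antibody, 1C2, can leave expressing animals looking negative.
6. Score soluble and aggregated signals separately. A fading band in older mice can reflect aggregation, which starts in the striatum.
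7. Before committing the whole cohort, test one young sample with each antibody and membrane combination. These preferences have not held in every laboratory.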